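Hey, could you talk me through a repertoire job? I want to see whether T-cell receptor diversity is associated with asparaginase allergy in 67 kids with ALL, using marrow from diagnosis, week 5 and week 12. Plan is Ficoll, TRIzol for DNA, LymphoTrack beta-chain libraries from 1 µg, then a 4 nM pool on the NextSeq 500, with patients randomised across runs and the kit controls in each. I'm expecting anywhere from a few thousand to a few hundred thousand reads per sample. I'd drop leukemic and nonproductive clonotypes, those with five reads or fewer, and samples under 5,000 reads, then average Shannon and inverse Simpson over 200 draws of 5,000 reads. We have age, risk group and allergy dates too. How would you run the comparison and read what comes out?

Each productive beta-chain sequence marks a T-cell clone. Shannon reflects clone number and evenness, while inverse Simpson mostly reflects the dominant clones. Deeper sequencing finds more rare clones, but your 5,000-read draws remove much of that advantage. The five-read cutoff still trims shallow samples harder, though to fake an association, depth would have to track allergy. Randomised runs guard against that, and including log depth in the model helps cover the remainder.

I'd fit a Cox model for time to allergy, with diversity as a continuous predictor, adjusting for age and risk group. Start the clock at each marrow date and include only children who haven't yet reacted. Choose one index and time point as primary, correct the others for multiple testing, and report hazard ratios per standard deviation with confidence intervals.

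A ratio below one means that more diverse repertoires go with less subsequent allergy, and above one means more. Agreement between the indices is reassuring. With 67 children, a null result would still leave room for a modest association.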